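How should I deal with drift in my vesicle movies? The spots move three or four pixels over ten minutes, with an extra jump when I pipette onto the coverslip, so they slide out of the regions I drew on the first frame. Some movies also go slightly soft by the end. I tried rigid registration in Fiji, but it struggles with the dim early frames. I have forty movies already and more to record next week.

Estimate the drift from averaged frames or bright landmarks, then apply those shifts to the original data. Your forty movies are probably recoverable, as registration is most likely just failing on noise.

On a copy, average blocks of five to ten frames, subtract the background and blur by about one pixel. Register using translation only, with a bright block as the reference, working backwards into the dim frames. Treat the stretches before and after pipetting separately, so that no average spans the jump. Interpolate the shifts within each stretch, then align the two using the averages on either side. A short Python script using phase_cross_correlation from scikit-image will batch this. If the early blocks are still too dim, follow a few persistent spots in TrackMate and use their median displacement.

Move the regions rather than resampling the images, and subtract background from a ring around each spot. Try three movies first: kymographs of an aligned copy should show straight lines, with under a pixel of residual movement. Avoid choosing spots only from late frames, which would favour vesicles that brighten. For sparse fields, simply enlarging the regions to cover the whole path is a reasonable fallback, at the cost of more noise.

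The softness is probably focus drift, which registration cannot repair. Use integrated intensity with an aperture wide enough for the blurriest frame, and exclude frames beyond a fixed limit, such as a 20% increase in spot width.

Next week, let the microscope warm up for an hour, clamp the chamber firmly and use the hardware focus lock if there is one. Otherwise, keep the sample on the stage for ten minutes before focusing. Add temperature-matched solution gently, without touching the chamber, ideally through fixed tubing. Include five to ten immobilised fluorescent beads per field, dim enough not to saturate, so that even the first frame has reliable landmarks.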